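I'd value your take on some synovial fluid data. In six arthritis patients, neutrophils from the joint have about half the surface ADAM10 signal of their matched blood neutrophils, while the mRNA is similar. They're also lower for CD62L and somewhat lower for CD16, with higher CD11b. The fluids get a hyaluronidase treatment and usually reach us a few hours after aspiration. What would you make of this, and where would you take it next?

These look like activated neutrophils that may have lost surface ADAM10 after translation, perhaps by internalisation or release on vesicles. High CD11b fits, but CD62L and CD16 are mainly ADAM17 substrates, so their loss doesn't demonstrate ADAM10 activity. Handling could produce the same pattern, so I'd work in this order:

1. Split blood from three donors into immediate staining, delay alone, hyaluronidase alone, and both. Delay activates neutrophils, and hyaluronidase can contain proteases. If ADAM10 falls, transport samples on ice and use a purer enzyme, or simply dilute and filter the fluid.
2. Add annexin V and a viability dye, since apoptotic neutrophils also lose CD16 and CD62L. Gate on CD66b or CD15 with Fc block, and compare annexin-negative cells from both sites. This matters especially with clone 11G2, which can barely stain apoptotic T cells, probably because exposed phosphatidylserine draws its epitope against the membrane. Whether neutrophils do the same is uncertain. You can check your existing files now for whether ADAM10 loss is confined to CD16-low cells.
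3. If the difference holds in healthy cells, compare surface and total ADAM10, ideally with two clones against different epitopes. Preserved total protein suggests internalisation or masking, while reduced total suggests release or degradation. A drop with only one clone favours masking.
4. Incubate blood neutrophils in 20 to 50% cell-free synovial fluid for one to two hours, with autologous plasma and TNF as comparators. Loss would implicate something in the fluid, while no change would point towards transmigration or longer residence.

Start freezing cell-free fluid before adding hyaluronidase, with matched plasma, so you can look for soluble and vesicular ADAM10 later.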